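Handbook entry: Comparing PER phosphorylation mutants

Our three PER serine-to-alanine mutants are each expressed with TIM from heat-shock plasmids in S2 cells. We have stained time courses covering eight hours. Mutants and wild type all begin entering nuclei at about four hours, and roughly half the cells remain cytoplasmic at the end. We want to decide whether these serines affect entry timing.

Matching, sluggish curves can arise when every construct waits on scarce importin α1, which imports TIM with PER attached.

1. Repeat wild type with either constitutively expressed, full-length importin α1 or empty vector. Evidence for subline shortages is thin, so test ours.
2. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, because supplemented entry can start early.
3. If importin advances onset or raises the plateau, capacity is limiting. Retest the mutants with a fixed dose, keeping unsupplemented wells because excess might hide subtle defects.
4. Confirm timing claims in pacemaker neurons, since this importin appears not to limit fly period.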